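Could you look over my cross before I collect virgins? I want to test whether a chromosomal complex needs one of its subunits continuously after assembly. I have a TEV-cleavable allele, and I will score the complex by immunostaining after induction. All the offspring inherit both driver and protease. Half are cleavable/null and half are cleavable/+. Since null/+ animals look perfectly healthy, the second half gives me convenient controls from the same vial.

Change the cross so that the protease transgene segregates, and use cleavable/null siblings without it as your negative controls. Healthy null/+ animals never have subunits cut out of a finished complex, whereas your induced cleavable/+ animals may. With cohesin, such animals can show something like half the phenotype, so subtracting them would understate your result. Score them as an intermediate experimental group. Experience elsewhere is mixed, and a rapidly exchanging subunit may be protected, so test yours by comparing cleavable/+ siblings with and without protease.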